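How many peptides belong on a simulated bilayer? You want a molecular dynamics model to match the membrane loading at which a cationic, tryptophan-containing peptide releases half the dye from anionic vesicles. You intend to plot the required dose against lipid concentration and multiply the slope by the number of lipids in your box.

That slope may misstate the loading. Leakage-based partition coefficients for L18W-PGLa on POPE:POPG reach about eight times the tryptophan-based ones. Start by resolving tryptophan spectra into free and bound bands across your experimental concentrations, calibrating the free amplitude against peptide in buffer. Loading is total minus free peptide, divided by lipid. At two or three matching compositions, test both estimates by removing the vesicles and assaying what remains, alongside a lipid-free recovery control. Build the box from the spectral loading, substituting the separation result if they differ.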